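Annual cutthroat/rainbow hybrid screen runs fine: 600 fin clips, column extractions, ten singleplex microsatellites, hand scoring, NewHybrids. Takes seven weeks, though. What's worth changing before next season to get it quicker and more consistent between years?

Multiplexing is your biggest saving. Combining the ten loci into two reactions with a multiplex master mix cuts 6,000 PCRs to 1,200. Start at 0.2 µM per primer, giving overlapping loci different dyes. Then swap columns for plate-based Chelex or HotSHOT, keeping spare fin as your archive.

For consistency, use fixed bins and automated calls, reviewing flagged peaks and apparent hybrids by eye. Run the same cutthroat, rainbow, F1 and blank on every plate, and keep NewHybrids references and settings constant. Before switching, rerun about 48 old samples, since new dyes can shift allele sizes.

Unless your ten loci are diagnostic, shared allele sizes can make NewHybrids call pure fish hybrids. Check once by running pure genotypes simulated from your references. If that false call rate approaches your observed hybrid rate, or you need to detect later backcrosses or compare between labs, outsource a diagnostic SNP panel instead, overlapping the methods for one season.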